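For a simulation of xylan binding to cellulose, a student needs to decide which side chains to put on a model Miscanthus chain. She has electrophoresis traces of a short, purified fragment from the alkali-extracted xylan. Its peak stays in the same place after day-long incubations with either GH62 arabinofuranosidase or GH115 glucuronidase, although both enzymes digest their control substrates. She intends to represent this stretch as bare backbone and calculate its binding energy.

**Why might her model be wrong?**

Arabinose and glucuronic acid on adjoining xyloses can resist both enzymes, and consecutive arabinoses can resist GH62, even with ample enzyme and time. Her supposedly bare stretch could be densely decorated.

**Which experiment would help most?**

After considering each candidate's linkages, caps and neighbours, she should compare separate GH51 and GH62 digests with untreated fragment, using isolated arabinose as a positive control. A shift with GH51 alone points to crowded arabinose, whereas isolated arabinose should respond to both. If nothing moves, arabinose may be absent or capped. A GH3 xylosidase known to remove xylose caps can test this, though crowding might impede it.

**What must she confirm before simulating?**

The completely debranched fragment should run with its linear standard, and the positions and linkages she models must come from NMR or tandem mass spectrometry. She should also challenge her enzymes with known isolated and adjacent substitutions, because the supporting evidence is limited and laboratories do not all agree.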